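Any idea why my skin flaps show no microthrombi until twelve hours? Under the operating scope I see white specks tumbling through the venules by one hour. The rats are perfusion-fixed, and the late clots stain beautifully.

Your perfusion is probably washing them out. Those specks are almost certainly loose platelet aggregates, whereas by twelve hours the clots are anchored by fibrin and survive the flush.

At one hour, ligate the pedicle, excise the flap, pin it flat and immersion-fix in formalin for 24 hours. Compare a few with perfused flaps, including unoperated skin to control for stagnant blood.

Your stain may also miss them, since H&E and fibrin stains show small platelet clumps poorly. Try CD61 immunostaining on your existing early blocks first, as it costs no animals.

If both come up empty, the specks are probably emboli passing through. Check the pedicle for a source, and count specks per venule per minute on video as your early readout.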